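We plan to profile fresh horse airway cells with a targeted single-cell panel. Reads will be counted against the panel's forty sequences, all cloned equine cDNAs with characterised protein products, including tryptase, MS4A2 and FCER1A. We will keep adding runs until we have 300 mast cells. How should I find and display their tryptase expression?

Most people would worry about poor mast cell recovery, but collecting until you have 300 takes care of that.

What caught my attention is that you will be retrieving a gene by name in a less thoroughly annotated species. When names come from automated annotation, a gene can receive another's symbol, and its counts go with it. This appears to have happened in EquCab3.0, where tryptase is listed as RET. Users of that annotation can think the marker absent until they inspect the mast cells' odd top markers and check the encoded proteins.

That mistake requires a name assigned to the wrong sequence. Your counts never pass through a genome annotation, and each target's protein is already known. Simply look up tryptase under its panel name, plot it on the embedding beside MS4A2 and FCER1A, and add a violin plot by cluster.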